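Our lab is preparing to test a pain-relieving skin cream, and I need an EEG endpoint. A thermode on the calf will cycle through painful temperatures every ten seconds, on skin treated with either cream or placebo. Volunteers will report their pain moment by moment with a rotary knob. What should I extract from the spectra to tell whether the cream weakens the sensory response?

Continuous rating of such slow stimulation can add harmonic peaks while barely shifting the fundamental. If your cream changes how people turn the knob, a harmonic sum could mistake that for sensory change.

Make 0.1 Hz alone your endpoint. First remove brief repeating responses, which can mimic oscillations, using identical median-based filtering throughout. Then transform whole cycles and subtract the adjacent bins' mean log power from that at 0.1 Hz.

Add no-rating runs, and accept only harmonics that survive there. Evidence is limited, so check the fundamental in those runs too.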